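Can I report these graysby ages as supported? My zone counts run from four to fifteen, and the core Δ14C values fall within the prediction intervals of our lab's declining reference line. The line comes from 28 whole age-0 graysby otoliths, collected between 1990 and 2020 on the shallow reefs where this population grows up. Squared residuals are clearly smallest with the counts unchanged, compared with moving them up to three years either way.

Yes, report the ages as supported over the range you sampled. Agreement can conceal underageing when the reference is a borrowed series, such as a coral, that sits above what local fish record. Your line comes from known-age otoliths of the same species in its own nursery waters, so it already measures the right level and needs no offset correction. Present the regression, its prediction intervals and the residual sum for each shift. The clear minimum at zero can be read in the ordinary way, as support for your counts.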